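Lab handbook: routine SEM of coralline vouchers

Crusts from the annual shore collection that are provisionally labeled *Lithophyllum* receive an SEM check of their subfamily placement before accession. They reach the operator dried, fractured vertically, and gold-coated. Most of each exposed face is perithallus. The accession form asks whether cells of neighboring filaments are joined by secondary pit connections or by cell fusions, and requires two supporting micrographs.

1. **Read which character is required.** Perithallus can mislead when you score primary crystallite shape, because plates that are rhomboidal in the hypothallus often look granular higher up. This form asks about connections between cells, which do not depend on crystallite outline, so the routine procedure applies.
2. **Work in clean perithallus.** Its many adjacent filaments give you plenty of shared walls to inspect.
3. **Examine the side walls.** Secondary pit connections appear as small, discrete pores, while fusions are broad openings between cells. Ignore pits in cross walls, because those link cells of the same filament.
4. **Inspect several areas and save two labeled images.** A single broken wall can imitate a fusion.
5. **Enter the result.** Secondary pit connections with fusions absent or rare are consistent with Lithophylloideae, although they cannot establish the species.
6. **Handle any later crystallite request separately.** Laboratories differ on how well the hypothallus serves that purpose, so confirm its usefulness on sequenced material before adopting it.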